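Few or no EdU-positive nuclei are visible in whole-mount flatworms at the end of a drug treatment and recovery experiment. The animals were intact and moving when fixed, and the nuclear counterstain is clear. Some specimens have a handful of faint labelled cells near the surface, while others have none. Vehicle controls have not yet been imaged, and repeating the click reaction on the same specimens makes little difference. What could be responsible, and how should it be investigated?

My best bet is that the drug has suppressed proliferation, since flatworms can stay intact and mobile long after losing their dividing cells. However, faint labelling near the surface also fits poor uptake or penetration, so image the vehicle controls first, using identical settings. Bright labelling throughout the controls points to a drug effect, while weak controls point to the method.

- Division may still be arrested, or the stem cells may have been lost. In juvenile liver fluke, for example, labelling can stay scarce three days after a week of high-dose hydroxyurea, even as growth resumes. Wash thoroughly and pulse after longer recovery periods, such as three, seven and fourteen days. Returning label suggests reversible arrest or repopulation by survivors, while persistently low label and stem cell markers suggest depletion.
- Too little EdU may have been incorporated, which repeating the click reaction cannot fix. Titrate fresh EdU on untreated animals, trying 10 to 500 µM for 4 to 24 hours. Planarians take it up poorly and often do better with F-ara-EdU.
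- The click reagents may not be penetrating, even though the counterstain does. Try 0.5% Triton X-100 for an hour and a titrated proteinase K treatment, starting around 5 to 10 µg/ml for 10 to 20 minutes, then briefly postfix. For planarians, remove mucus before fixation and bleach the pigment.
- The click mixture may have been inactive both times. Make fresh ascorbate or buffer additive, use the cocktail within 15 minutes, and keep azide and EDTA out of the preceding washes.

If the controls are weak, cut a few across and restain them with fresh reagents beside a known EdU-positive sample. Signal appearing at the cut edges indicates poor penetration. Signal only in the known positive suggests poor incorporation, and none in either implicates the reagents or imaging settings.

Check that the faint spots overlap nuclei and are absent from a no-EdU control, since they could be autofluorescence. If EdU remains unreliable, use phospho-histone H3 staining or qPCR for histone H2B or a stem cell marker as an independent readout.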